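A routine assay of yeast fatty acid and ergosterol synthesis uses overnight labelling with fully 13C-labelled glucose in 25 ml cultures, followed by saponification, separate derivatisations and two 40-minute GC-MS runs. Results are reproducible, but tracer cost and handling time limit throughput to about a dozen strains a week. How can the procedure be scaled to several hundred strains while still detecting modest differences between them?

I would move to 1 ml cultures in deep-well plates, dilute the tracer and combine the analyses into one short run.

- Use 10 to 20% uniformly labelled glucose. With the smaller volume, this cuts tracer use over a hundredfold, and isotopologue fitting still gives the newly synthesised fraction.

- Label exponentially growing cells for about one doubling or less. Overnight labelling approaches a plateau and hides rate differences. Record optical density before and after, because enrichment largely tracks growth, and measure pool sizes too.

- Add C17:0 and cholesterol standards, then saponify in glass inserts with methanolic KOH at 80 °C for an hour. Acidify, extract with hexane, dry thoroughly and silylate both classes together with MSTFA. Protect samples from light and inject promptly, as ergosterol degrades.

- Use a 10 to 15 minute programme on a short nonpolar column with selected ion monitoring, allowing roughly 70 to 90 injections daily.

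Run three independent cultures per strain on different plates, with randomised positions, six wild-type wells and a blank per plate. At 10% variation, triplicates resolve differences of roughly 30%, so retest the leading candidates with six or more replicates.

Validate first on a dozen known strains, with low-dose cerulenin and terbinafine as controls. Check aeration especially, since sterol synthesis and desaturation need oxygen. If rankings differ from flasks, use 2 to 3 ml in 24-well plates.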